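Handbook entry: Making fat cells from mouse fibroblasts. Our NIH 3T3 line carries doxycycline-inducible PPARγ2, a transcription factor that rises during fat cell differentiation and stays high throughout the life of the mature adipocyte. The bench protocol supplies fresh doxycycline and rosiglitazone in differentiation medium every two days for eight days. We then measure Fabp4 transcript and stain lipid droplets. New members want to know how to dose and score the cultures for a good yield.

Follow the bench protocol and keep induction going for all eight days.

Repeated dosing needs caution when a factor normally acts briefly and then disappears. Etv2 in zebrafish is such a factor: one heat shock induction turns on a vascular reporter in muscle, whereas four given 12 hours apart leave essentially no labeled fibers. PPARγ, however, stays on in mature adipocytes, which need it to maintain their identity. Supplying it throughout matches its natural course, so there is no reason to search for a brief pulse.

1. Plate equal cell numbers and let the wells reach confluence. Density affects fat cell differentiation, so uneven plating makes wells hard to compare.

2. Add differentiation medium with doxycycline and rosiglitazone at the concentrations established for the line. The first drug induces the factor, and the second activates it.

3. Replace the medium, including both drugs, every two days. This step matters most, because a lapse can lower PPARγ activity before the cells have established their own fat cell program.

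4. Carry uninduced wells and parental cells given both drugs alongside. These show how much differentiation comes from leaky expression or from the medium itself.

5. Inspect the cultures at each feeding and pipette gently. Cells full of lipid detach easily, and losing them lowers the apparent yield.

6. On day eight, measure Fabp4 against a stable reference gene and stain parallel wells with Oil Red O. Fabp4 is a direct target, so its rise shows that the factor is active, while droplets show that the cells have begun storing fat.

7. Report the fraction of cells containing droplets across independent platings. If it is low, check transgene expression, drug stocks and passage number, since these are the usual causes of poor differentiation.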